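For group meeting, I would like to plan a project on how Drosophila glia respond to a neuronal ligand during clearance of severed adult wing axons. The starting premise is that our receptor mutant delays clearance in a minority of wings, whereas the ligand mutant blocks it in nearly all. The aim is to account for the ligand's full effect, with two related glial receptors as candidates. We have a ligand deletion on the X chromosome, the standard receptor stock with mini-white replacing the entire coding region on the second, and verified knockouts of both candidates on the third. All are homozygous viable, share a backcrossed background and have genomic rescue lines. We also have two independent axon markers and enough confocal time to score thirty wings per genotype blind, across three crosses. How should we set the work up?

We should first ask whether the gap between the mutants is real, since the whole project rests on it. A partly functional receptor allele could explain the weak phenotype without any second receptor, but ours lacks the entire coding region, so that explanation fails. Maternal receptor is unlikely to last into adult wings, particularly as we can breed from homozygous mothers. The shared background makes stray modifiers less likely too.

The receptor stock does carry mini-white, and either deletion might disturb a neighbouring gene. Our genomic rescues address this, because they restore the gene while leaving the original lesion and cassette in place. With the ligand on the X, we could accidentally compare mutant males with receptor females, but scoring males throughout avoids that and simplifies the crosses. Two independent markers should expose a difference that merely reflects how long one fluorescent protein persists.

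So an additional receptor is a reasonable hypothesis, though we cannot be sure it is either candidate. Single knockouts could look normal if the known receptor covers for them, which makes the combinations the informative genotypes. Both candidates are on the third chromosome, so we need a recombinant, and close linkage could slow that step. We should also remember that a nearly complete block leaves little room to worsen. A triple mutant matching the ligand mutant would fit shared signalling, but would not prove direct binding.

We can go ahead with the stocks and scoring we have. We will start the third-chromosome recombinant, then compare controls, the ligand mutant, the three receptor singles, the three doubles and the triple, with the corresponding rescues. We will score thirty wings per genotype blind across three crosses, using age-matched males at the same interval after injury and both markers. The smallest combination that reproduces the ligand block, and is relieved by rescue, becomes our working receptor set. If even the triple falls short, part of the ligand's effect runs through something else.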